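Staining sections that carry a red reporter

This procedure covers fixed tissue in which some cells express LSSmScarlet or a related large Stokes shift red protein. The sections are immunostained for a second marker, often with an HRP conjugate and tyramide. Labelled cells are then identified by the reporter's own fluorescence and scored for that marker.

1. Leave out the hydrogen peroxide block. Even 0.3% for 15 minutes at room temperature can extinguish these reporters, including variants that resist acid and denaturants. Diluting from 3% to 0.3% therefore does not make it safe.
2. Use a far-red fluorescent secondary where possible, because it needs no peroxide. Start with three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100, then add the primary.
3. If you need tyramide, develop one section without the peroxide block or HRP conjugate. This shows whether endogenous peroxidase matters.
4. Keep development short. The buffer contains roughly 0.0015–0.003% peroxide, and no safe dose is established.
5. If blocking proves essential, image the reporter first and register the images, or detect it with a validated antibody from a different species than your other primary. Native fluorescence is unreliable afterwards.
6. Before staining the series, image the same cells before and after the whole protocol at identical settings, alongside a buffer-only section. Divide background-subtracted intensity after by that before, and recount dim cells, since they vanish first.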